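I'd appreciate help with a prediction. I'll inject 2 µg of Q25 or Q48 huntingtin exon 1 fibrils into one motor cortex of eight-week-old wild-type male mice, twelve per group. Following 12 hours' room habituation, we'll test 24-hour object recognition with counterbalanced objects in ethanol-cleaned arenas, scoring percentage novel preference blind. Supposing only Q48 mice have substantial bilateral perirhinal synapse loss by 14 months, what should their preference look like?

The obvious prediction is that Q48 mice will fall towards 50% novel preference, while Q25 mice will still favour the new object, at very roughly 60–70%. Perirhinal cortex is central to recognising familiar objects, and a 24-hour delay makes heavy demands on it. With substantial synapse loss on both sides, there is no intact hemisphere to compensate.

What could undo this is the injection site. If fibrils in motor cortex left the mice unable or unwilling to explore, a poor score might say little about memory. However, the impairment would have to be severe enough to stop them from properly sampling the objects, or somehow favour one object over the other. This is a small, unilateral injection given more than a year earlier, both groups have the same surgery, and the task requires only walking and sniffing. Preference is also a proportion, so a slower mouse that explores for 20 seconds can show the same 65% as one that explores for 40. Counterbalancing takes care of any side bias, and the exploration times you already record will show that the animals engaged with the objects.

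The memory prediction therefore holds. Expect Q25 mice to score above chance and Q48 mice to score lower, probably around 50–55%, with the size of the gap depending on how much perirhinal function remains.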